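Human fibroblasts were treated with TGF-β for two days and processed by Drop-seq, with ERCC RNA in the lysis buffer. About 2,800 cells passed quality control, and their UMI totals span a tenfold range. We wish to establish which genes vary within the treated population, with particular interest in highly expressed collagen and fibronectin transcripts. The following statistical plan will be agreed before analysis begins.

No dispersion parameter will be estimated, and spike-ins will be omitted from both totals and noise modelling. In the absence of biological differences, depth-adjusted cellular transcripts are close to Poisson, but ERCCs can greatly exceed that variance. Borrowing their dispersion would particularly harm our targets: at 50 UMIs per cell, a spurious dispersion of 0.1 raises the baseline sixfold.

The primary statistic will be V/M, where M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Here k_i denotes the untransformed gene count, N_i the cell's human UMI total, and n the cell number. Its null expectation is one. Significance will come from replicate matrices generated as Poisson(N_i × M), with false discovery correction.

Because very abundant transcripts may retain a little technical excess, collagen and fibronectin ratios will also be compared with 1 + 0.01 × mean count and reported as effect sizes.

Agreement across laboratories is incomplete. Before interpreting hits, the analyst must confirm on logarithmic axes that sparsely expressed genes fall near V = M. An upward departure among stronger genes will not prompt refitting.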